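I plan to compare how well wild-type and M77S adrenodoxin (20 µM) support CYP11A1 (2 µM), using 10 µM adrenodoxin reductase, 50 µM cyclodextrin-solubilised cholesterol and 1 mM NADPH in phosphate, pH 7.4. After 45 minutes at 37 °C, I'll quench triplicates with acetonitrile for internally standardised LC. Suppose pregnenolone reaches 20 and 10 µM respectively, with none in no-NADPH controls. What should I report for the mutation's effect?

Adrenodoxin shuttles electrons from its reductase to CYP11A1, which uses three NADPH and three O2 to convert each cholesterol to pregnenolone. With the other components matched, product formation reflects how well each adrenodoxin supports that reaction.

A single endpoint could hide part of the difference if the faster reaction ran out of something. Here, 20 µM product needs only 60 µM each of NADPH and oxygen before allowing for uncoupling, well within the supply, and the wild type has converted just 40% of the cholesterol. Even if the rate fell in direct proportion to the remaining cholesterol, the underlying difference would be roughly 2.3-fold instead of 2-fold, which leaves the conclusion intact.

Report that M77S supports about 50% of wild-type pregnenolone formation under these conditions: 10 versus 20 µM in 45 minutes, with your triplicate standard deviations and no product without NADPH. That corresponds to 5 versus 10 product molecules per CYP11A1, or averages over the incubation of about 0.11 versus 0.22 per minute.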